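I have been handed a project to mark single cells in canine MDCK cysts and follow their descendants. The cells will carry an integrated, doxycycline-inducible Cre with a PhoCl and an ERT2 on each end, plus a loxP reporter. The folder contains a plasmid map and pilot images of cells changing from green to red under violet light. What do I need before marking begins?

These images arise when light converts PhoCl's chromophore, which can happen without any active Cre being released. With both ends caged, two sites must separate, and stable cells may never recombine. I will therefore put full-length Cre first, its N-terminus free, followed by one PhoCl and two tandem ERT2 domains. A single break then sheds both anchors. To restrain the leftover background, I will induce weakly for one day and wash out. The layout has had little testing, so I must confirm reporter switching in my cysts against induced, unlit controls.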